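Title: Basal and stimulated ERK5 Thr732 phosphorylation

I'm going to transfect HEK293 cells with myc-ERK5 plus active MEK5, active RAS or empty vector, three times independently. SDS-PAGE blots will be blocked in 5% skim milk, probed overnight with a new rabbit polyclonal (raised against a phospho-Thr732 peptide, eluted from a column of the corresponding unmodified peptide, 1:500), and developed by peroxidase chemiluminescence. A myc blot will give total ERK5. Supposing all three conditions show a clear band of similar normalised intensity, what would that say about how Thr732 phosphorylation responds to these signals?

The interpretation depends on what the antibody recognises. Immunisation with a phosphopeptide produces a mixture: some antibodies require the phosphate, while others bind the surrounding sequence regardless of it. On a column of unmodified peptide, the phosphate-dependent antibodies pass through, and those that do not need phosphate are retained. Eluting that column therefore collects the wrong population for this experiment.

For the blot to report phosphorylation, most of its signal would have to come from phosphate-dependent antibodies. After this purification, little of it should. The reagent will probably behave as a total ERK5 antibody, so dividing its signal by myc divides one measure of ERK5 abundance by another. A constant ratio is expected whether Thr732 phosphorylation rises sharply or stays unchanged.

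Milk is a lesser concern. Its phosphoproteins can raise background or compete for some phospho-specific antibodies, but that would hardly explain clear, equal bands, and switching to BSA would not restore the missing specificity.

The similar bands would therefore say essentially nothing about the response of Thr732 to MEK5 or RAS, and would not establish basal phosphorylation either. The antibody should be prepared again from serum or the saved flow-through, by binding to and eluting from the phosphopeptide, then passing it over the unmodified peptide and keeping the unbound fraction. The comparison becomes interpretable once the signal is shown to disappear with both phosphatase treatment and a T732A mutant, while the myc signal remains.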